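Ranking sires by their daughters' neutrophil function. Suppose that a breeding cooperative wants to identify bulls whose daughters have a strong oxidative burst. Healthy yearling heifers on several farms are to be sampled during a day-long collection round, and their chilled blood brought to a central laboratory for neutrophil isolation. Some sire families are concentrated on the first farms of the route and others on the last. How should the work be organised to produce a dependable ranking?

The ranking depends first on how long each tube waits. Neutrophils isolated from heifer blood after six hours at 4°C give a lower burst, and their viability is about 80%, against about 90% within three hours. By twelve hours, a third or more stain as apoptotic. A single round could therefore penalise bulls whose daughters happen to be bled early. Choosing ACD over EDTA does not extend the time available.

Replace the round with short trips, or take the isolation equipment to the farms, so that every batch starts within three hours of its first bleed. Maintain a steady 4°C without direct contact with ice. Mix sire families within batches wherever possible, give them similar delays and record the wait for every tube.

If a distant farm needs longer, draw paired tubes from a few animals. Process one immediately and the other after the actual journey and longest wait, comparing burst and annexin V/propidium iodide staining. If they differ meaningfully, try a shorter delay first. Estimate sire effects, allowing for farm and batch, only from samples that met the three-hour limit or a verified longer schedule.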